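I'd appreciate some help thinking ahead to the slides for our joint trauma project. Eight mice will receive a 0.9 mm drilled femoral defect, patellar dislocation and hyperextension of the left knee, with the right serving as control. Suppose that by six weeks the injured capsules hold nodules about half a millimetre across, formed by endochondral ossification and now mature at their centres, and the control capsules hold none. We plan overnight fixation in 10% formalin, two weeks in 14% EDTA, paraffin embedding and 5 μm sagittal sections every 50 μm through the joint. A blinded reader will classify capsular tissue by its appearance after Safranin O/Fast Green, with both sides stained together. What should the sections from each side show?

The injured capsules should show discrete nodules with green to blue-green bony centres, possibly containing marrow, and red-orange cartilage at the margins wherever ossification is still under way. Control capsules should show thin, green fibrous tissue without nodules.

Safranin O binds cartilage proteoglycans, which are lost as bone replaces the cartilage template. The collagen-rich bone matrix remains after decalcification and takes up Fast Green, so a fully mature nodule may have little or no red.

Could green bone be overlooked against green capsule? That would matter if you were scoring red area alone, but your reader is judging appearance. Dense matrix, osteocytes in lacunae and trabeculae around marrow spaces look quite different from fibrous tissue, and EDTA preserves those features well. A half-millimetre nodule will also cross roughly ten of your section levels, giving several views through its centre and edges.

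Growth plate and articular cartilage should stain red on both sides, providing a built-in check that the stain worked.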